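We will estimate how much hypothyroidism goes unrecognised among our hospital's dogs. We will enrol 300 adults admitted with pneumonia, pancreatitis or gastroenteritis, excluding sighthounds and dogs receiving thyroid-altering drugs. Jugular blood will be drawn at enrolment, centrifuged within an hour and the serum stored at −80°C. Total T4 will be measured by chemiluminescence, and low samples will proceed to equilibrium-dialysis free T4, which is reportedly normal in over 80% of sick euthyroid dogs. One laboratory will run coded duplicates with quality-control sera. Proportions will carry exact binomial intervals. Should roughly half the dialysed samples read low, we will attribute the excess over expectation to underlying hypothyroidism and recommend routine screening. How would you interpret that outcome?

The measurements themselves should be dependable. Prompt separation and storage at −80°C protect the hormone, dialysis largely avoids binding-protein interference, and your exclusions remove the main breed and drug effects. Thyroid autoantibodies can inflate total T4 and hide an occasional case, but they would not explain an excess of low results.

The difficulty lies in the expected proportion. The figure of over 80% describes sick euthyroid dogs in general, whereas you will dialyse only those whose total T4 is already low. Illness suppresses both measurements, partly through reduced pituitary drive, and the sickest dogs tend to have both low. Your first test therefore concentrates the very dogs in which the second is most likely to mislead, though results are mixed across laboratories, with some finding low free T4 in most such dogs and others in very few.

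As a rough illustration, suppose none of your 300 dogs is hypothyroid, but illness lowers total T4 in 90 and free T4 in 45. Free T4 is then normal in 85% overall, consistent with the quoted figure. Yet if nearly all those 45 are among the 90, about half your dialysed samples will read low. Duplicates and exact intervals cannot expose this, because the concentrations really are low.

Adding TSH at admission would help only partly, since it is normal in some hypothyroid dogs and can itself shift during illness and recovery. Persistence is the better discriminator, because suppression caused by illness should resolve while thyroid failure should not.

I would read that outcome as compatible with non-thyroidal illness alone, and I am confident that attributing the excess to hypothyroidism risks a large overestimate. The one change I would make is to retest dogs with low results roughly six to eight weeks after recovery, using total T4, free T4 and TSH. Base the prevalence, and any screening recommendation, on persistent abnormalities with compatible clinical findings, leaving dogs that die or do not return unclassified.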